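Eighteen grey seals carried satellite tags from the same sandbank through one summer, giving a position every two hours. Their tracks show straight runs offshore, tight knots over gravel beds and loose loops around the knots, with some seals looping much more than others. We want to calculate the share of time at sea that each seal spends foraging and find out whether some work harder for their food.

The loose loops matter most. Searching within patches produces short, erratic steps, searching around them produces medium, winding steps, and commuting produces long, straight ones. A pooled two-state hidden Markov model must split the middle class, so, roughly, reported search = total search − broad search labelled transit. That last term varies among seals, so equal budgets can look unequal and no common correction works. Therefore, also fit a pooled model with focused search, broad search and transit. Keep it if the mapped states are coherent and transit becomes fast and directed, then check whether individual differences survive.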